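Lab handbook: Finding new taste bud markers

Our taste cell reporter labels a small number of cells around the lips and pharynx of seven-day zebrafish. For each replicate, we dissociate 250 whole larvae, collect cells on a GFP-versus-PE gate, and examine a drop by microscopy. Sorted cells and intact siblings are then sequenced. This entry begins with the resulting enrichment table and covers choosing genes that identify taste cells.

1. Assign the leading genes to organs before choosing any candidates. A block containing trypsin, elastase and chymotrypsinogen suggests co-sorted pancreas. These transcripts are so abundant and exclusive that a few cells can put them above taste markers and stress genes alike. Our gate and microscope check can both admit faintly fluorescent digestive cells.

2. Flag genes that vary with that block between replicates, because unfamiliar genes may share its source.

3. Find established taste-restricted genes and search at least down to them. Useful candidates may lie a hundred or more places from the top.

4. Stain intact larvae by in situ hybridization for candidates throughout that interval. This reveals their location, which qPCR on sorted material cannot. Order spare probes, since many will be inconclusive.

5. If enzymes were enriched, cut away the viscera before the next dissociation, or require a second taste cell label. Either should reduce carryover, but these are reasoned precautions, so assay the three enzymes in a pilot sort.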